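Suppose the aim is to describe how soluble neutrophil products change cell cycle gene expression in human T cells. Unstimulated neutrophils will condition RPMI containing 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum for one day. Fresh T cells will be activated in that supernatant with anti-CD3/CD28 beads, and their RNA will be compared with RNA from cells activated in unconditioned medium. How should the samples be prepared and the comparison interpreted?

Measure proliferation at your chosen conditioning time, with and without arginase blocked, before committing samples to sequencing. The reason follows from how the supernatant develops.

Within minutes, neutrophil-conditioned medium of this composition can boost fresh, bead-activated T cells. Arginase also consumes its arginine, but gradually. At 24 hours the enzyme's activity is substantial, yet the net effect is still a boost, and inhibiting the enzyme adds nothing. By 48 hours depletion makes the supernatant suppressive, and by 72 it stops proliferation. Blocking arginase turns that late suppression into a boost, showing that stimulation remains underneath.

The RNA thus comes from cells in a state that depends on conditioning time. Calling a one-day sample suppressed because it contains arginase would attach the wrong meaning to the whole gene list. The preparation follows from this.

1. Culture neutrophils at 2.5 million/ml, with and without 1 mM nor-NOHA added at the start. Adding it at harvest cannot replace arginine already consumed.
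2. Collect cell-free supernatants at 30 minutes and 24, 48 and 72 hours.
3. Incubate medium alone and medium with inhibitor alongside them, because transferred drug could affect T cells and their transcripts.
4. Include a 72-hour culture given 1,000 µM arginine from the beginning, with its own cell-free control. Prevention of suppression confirms arginine loss as the cause.
5. Activate one donor's T cells in all the media, using sister wells for proliferation and RNA. Keep the interval from activation to RNA harvest constant, and repeat across donors.
6. Divide proliferation in each supernatant by that in its matching control. Ratios above one indicate stimulation, and ratios below one indicate suppression.

The direction of individual transcripts must come from the expression data. Sequence the 24-hour samples, the paired 72-hour samples and their controls, labeling each by its measured proliferation.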